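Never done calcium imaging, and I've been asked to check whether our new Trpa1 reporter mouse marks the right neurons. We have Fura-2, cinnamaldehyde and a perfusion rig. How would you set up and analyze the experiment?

Image dissociated DRG neurons and ask, cell by cell, whether the reporter predicts a cinnamaldehyde response. Use at least three mice, aiming for a few hundred neurons each. Plate on polylysine and laminin, and image within 24 hours, since expression drifts in culture.

Load with 2 to 5 µM Fura-2 AM and 0.02% Pluronic for 30 to 45 minutes in the dark at room temperature, then wash for 20 minutes in HEPES-buffered saline containing calcium. Photograph the reporter first, then collect 340/380 nm pairs every two seconds while perfusing at about 2 mL/min.

Record two minutes of baseline, then apply vehicle, fresh 200 µM cinnamaldehyde for 60 seconds, and finally 50 mM KCl to identify viable neurons, washing for three to five minutes between applications. Run dye through beforehand to time the perfusion delay. On separate coverslips, confirm specificity with a TRPA1 blocker such as A-967079.

Outline cells blind to reporter status, subtract background at each wavelength, and calculate ratios. Set your response threshold beforehand, for example 20% above baseline. For each mouse, report the fraction of labeled neurons that respond and the fraction of responders that are labeled.

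The first can be high while the second is low, possibly because weak expressers make too little recombinase, if your line uses one. In that case, unlabeled does not mean TRPA1-negative. Test each ganglion type you plan to use, since a line can label vagal neurons well yet miss most DRG responders.

Cinnamaldehyde can also miss weak expressers. If many labeled cells stay silent, try 100 µM AITC or Trpa1 RNAscope, remembering that Cre- and Flp-based reporters also mark past expression.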